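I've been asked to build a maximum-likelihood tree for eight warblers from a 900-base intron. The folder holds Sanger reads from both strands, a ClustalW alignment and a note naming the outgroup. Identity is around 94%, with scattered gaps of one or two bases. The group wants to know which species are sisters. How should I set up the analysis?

The bases were measured, but their arrangement in columns was inferred. The more meaning a method extracts from an inferred arrangement, the more exposed it is to the habits of the program that made it.

That bears on how I handle gaps. Modeling them would seem to add evidence, but ClustalW often accepts a mismatch where there should be gaps. An indel model would have to make up a common history for those unrelated bases, and I could pair the wrong birds while believing I had gained accuracy.

I can't take comfort from 94% identity. Even there, the model's topological benefit can disappear or slightly reverse, while misalignment barely changes identity or gap content. Its benefit on a score including branch lengths can remain, but I was asked for sisters. I'll use a standard substitution model, treat gaps as missing, and bootstrap the tree, expecting only a small edge from that choice.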